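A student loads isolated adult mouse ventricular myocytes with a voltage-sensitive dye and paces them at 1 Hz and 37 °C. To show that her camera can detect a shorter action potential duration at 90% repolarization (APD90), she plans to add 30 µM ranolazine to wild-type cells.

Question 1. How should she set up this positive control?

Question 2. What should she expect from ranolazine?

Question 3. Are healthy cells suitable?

Answer 1. Replace ranolazine with 10 µM eleclazine, a more selective late sodium current blocker. Compare each cell with its baseline, alongside time-matched vehicle recordings.

Answer 2. She should expect prolongation. Ranolazine inhibits late current but presumably affects other currents too, even though its familiar off-target, IKr, is negligible in mice. A working camera could therefore appear faulty.

Answer 3. Yes. Eleclazine shortens wild-type APD90, suggesting that basal late current influences repolarization. The evidence is limited, so she should confirm the response in a few patched cells.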